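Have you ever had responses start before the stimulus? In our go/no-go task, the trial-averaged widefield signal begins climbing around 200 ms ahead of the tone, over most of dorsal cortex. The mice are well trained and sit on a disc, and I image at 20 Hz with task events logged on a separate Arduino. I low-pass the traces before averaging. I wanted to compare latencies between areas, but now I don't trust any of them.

Early rises are common, and I'd check your filter first. Zero-phase filtering, such as filtfilt, smears responses backward in time. Re-average the unfiltered traces, and if the rise disappears, measure latencies from those.

If it survives, the mice may be anticipating the tone, since fidgeting and preparation activate most of dorsal cortex. Check disc movement and licking, then randomize the foreperiod and require a second of stillness. If you image through the skull, running onset can add a fast hemodynamic brightening that 405 nm correction may miss, so take latencies from trials without running.

Also rule out misalignment, especially if the lead grows through the session, which suggests clock drift or dropped frames. Flash an LED into the camera with each tone command, and record exposure pulses and a microphone on one DAQ.

A clock offset preserves differences between areas. With 50 ms frames, though, small differences need faster imaging, ideally using time to half-peak.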